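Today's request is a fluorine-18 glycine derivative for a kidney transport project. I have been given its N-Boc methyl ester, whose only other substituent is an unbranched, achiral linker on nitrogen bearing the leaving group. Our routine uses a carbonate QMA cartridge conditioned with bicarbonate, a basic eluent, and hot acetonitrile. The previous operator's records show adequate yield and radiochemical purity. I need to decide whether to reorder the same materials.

Is there any configuration to lose here? With an enolizable stereocenter, this protection could leave me with a near racemate. Switching to tosylate would barely help, as it carries base off the cartridge, especially after bicarbonate, and I would want an N-trityl tert-butyl ester.

Glycine, however, has two hydrogens on its alpha carbon, and the linker adds no stereocenter. Removing and replacing a proton returns the same molecule. I am reordering the same materials, keeping our routine, and checking identity, yield and purity as always.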